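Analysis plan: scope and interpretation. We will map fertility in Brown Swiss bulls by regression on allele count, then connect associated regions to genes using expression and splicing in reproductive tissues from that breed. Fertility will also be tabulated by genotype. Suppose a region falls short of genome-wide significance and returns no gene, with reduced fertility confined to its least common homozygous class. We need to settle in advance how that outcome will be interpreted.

Reporting that the region holds no fertility gene would mistake low power for absence. Additive coding retains only about a third of the chi-square signal of a fully recessive allele at frequency 0.2. In Brown Swiss bull fertility, recessive statistics reveal missed loci and yield candidate genes, although the prediction models use dosage.

Our first step will therefore be to test each homozygote against the other two genotypes, where minor allele and tested homozygote frequencies exceed 0.5%. Each variant will keep the test with the smaller P value, with reference-homozygote effects reversed in sign.

Additive and recessive statistics will enter S-PrediXcan with the same models and thresholds. Both will enter coloc.abf within ±5 Mb of peaks with P < 5×10⁻⁸ in either scan, requiring PP.H4 > 0.8 and PP.H3 < 0.5.

Should genes pass only with recessive input, we will repeat scanning, coding selection and S-PrediXcan on simulated null traits that preserve relatedness, adopting empirical thresholds if these show inflation. A clean null does not establish causation. Surviving genes that colocalize will be reported as candidates.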